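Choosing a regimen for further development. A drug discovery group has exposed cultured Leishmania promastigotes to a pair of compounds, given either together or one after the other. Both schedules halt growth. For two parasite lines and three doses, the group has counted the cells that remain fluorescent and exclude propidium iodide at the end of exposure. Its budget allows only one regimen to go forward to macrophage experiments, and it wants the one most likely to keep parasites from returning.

Wash out the drugs and count how many independent cultures grow back, separately for every line, dose and schedule. Base the choice on that fraction.

Fluorescence and dye exclusion show retained protein and an intact membrane. A quiescent cell may have both and never divide again, even when the inhibitor is reversible. Meanwhile, a handful of competent cells can repopulate a flask that looked empty. Ranking regimens by staining could therefore discard the best one.

Include controls given the first drug alone, and confirm that they regrow. Inspect all flasks weekly for motile, multiplying cells, and passage the positives. At a deadline fixed in advance, calculate p = cultures regrown / cultures washed, with a binomial interval. Favor the regimen with low p in both lines, adding replicates if the estimates are too uncertain to separate. Keep negative flasks longer, since recovery can take over a month, and report them as showing no regrowth by the stated day.

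The mismatch varies by drug and rests on limited evidence. Promastigote rates cannot be carried over to intracellular amastigotes, so measure recovery again in macrophages.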